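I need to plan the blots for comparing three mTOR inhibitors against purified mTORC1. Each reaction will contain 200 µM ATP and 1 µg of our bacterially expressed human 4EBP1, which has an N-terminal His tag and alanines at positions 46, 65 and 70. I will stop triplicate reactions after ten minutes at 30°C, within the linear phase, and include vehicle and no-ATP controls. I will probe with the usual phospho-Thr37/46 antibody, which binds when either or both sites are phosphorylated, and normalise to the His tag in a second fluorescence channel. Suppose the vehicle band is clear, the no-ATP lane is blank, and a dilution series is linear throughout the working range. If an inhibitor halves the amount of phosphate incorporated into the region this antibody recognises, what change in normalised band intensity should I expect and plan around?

An antibody that binds when either or both of two sites are phosphorylated need not count phosphates. On wild-type 4EBP1, a molecule could go from two phosphates to one and still be detected, so the band could fall by less than the incorporation did. My substrate, however, has alanine at position 46. Only Thr37 remains for this antibody, and each molecule carries either one relevant phosphate or none. Halving the phosphate there halves the number of molecules it can bind.

Could the substitutions distort that relationship? Losing Thr46 might change the overall signal, but every lane contains the same mutant, and the clear vehicle band shows that it is recognised. Removing the other sites might also leave more kinase available for Thr37. That would affect how much phosphate goes in, as would competition between an inhibitor and the 200 µM ATP, but the halving I am considering is already a halving of incorporation. These things can alter the dose needed to reach it without altering the signal per phosphate.

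The measurement itself could compress the difference if there were background binding or saturation. The blank no-ATP lane excludes appreciable recognition of unphosphorylated protein, and the dilution series shows that intensity tracks amount across my working range. Stopping within the linear phase also prevents inhibited reactions from catching up with a vehicle reaction that has reached a plateau.

As for the denominator, every reaction contains 1 µg of substrate, and the N-terminal His tag is separate from the phosphorylation site, so I have little reason to expect its signal to change with inhibition. Any small mobility shift is covered by integrating the whole band in both channels.

I therefore expect the normalised intensity to fall to about 50 percent of vehicle, whichever inhibitor produces the halving. I am confident in that proportionality, with the triplicates showing the ordinary scatter around it, and I will run the blots as designed, planning for a twofold drop.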